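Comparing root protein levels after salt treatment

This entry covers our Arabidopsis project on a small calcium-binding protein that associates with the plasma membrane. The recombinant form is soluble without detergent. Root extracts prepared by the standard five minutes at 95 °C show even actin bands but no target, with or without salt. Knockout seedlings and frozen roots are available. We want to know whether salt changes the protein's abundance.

1. Run an unheated aliquot beside a boiled aliquot of each extract before comparing salt treatments. In reducing Laemmli buffer, give one 10–15 minutes on the bench and the other 5 minutes at 95 °C. Heat can abolish the band of a membrane-associated protein despite good solubility, and actin will not report that loss.
2. Make these extracts from fresh or frozen roots, grinding and sonicating them cold with protease inhibitors. Previously boiled material cannot serve as the unheated sample.
3. Load equal amounts promptly on one gel, because proteases may remain active. Include recombinant protein handled both ways, since a boiled standard alone confounds heat damage with a weak antibody.
4. Require the band to vanish in the knockout. Apparent size is unreliable without heating.
5. Use the preparation with the strongest specific signal for the whole salt series. The precedent is a single bacterial protein, so this plant protein may tolerate boiling.
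6. If neither preparation works, test unboiled microsomes and spike unboiled extract to establish sensitivity. A blank does not prove that expression is absent.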